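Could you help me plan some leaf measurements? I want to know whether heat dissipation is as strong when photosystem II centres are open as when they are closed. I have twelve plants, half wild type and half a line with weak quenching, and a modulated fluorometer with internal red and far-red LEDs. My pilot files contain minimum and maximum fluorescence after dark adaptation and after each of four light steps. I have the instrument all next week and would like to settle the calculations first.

Spend your first session on the instrument. Its far-red source may slightly increase the measuring-light intensity, which lifts Fo′ while leaving dark-adapted Fo untouched. Your answer depends on the narrow gap between them, so an uncorrected comparison could miss much of the quenching.

1. At your working settings, read an inert fluorescent standard with and without far-red. Call the on/off ratio g. Use a non-fluorescent blank to look for additive offsets. Do not substitute a leaf, whose centres respond to far-red.

2. Record Fo and Fm on each dark-adapted leaf. Run your four steps in red light to avoid chloroplast movement.

3. After each step, measure Fo′ during roughly ten seconds of far-red. Take F′ just before a saturating pulse and Fm′ during it. Never derive Fo′ from Fm′, since that assumes the equality you are testing.

4. Follow recovery for five minutes, collecting a pair of F′ and Fm′ values every 30 seconds.

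5. Divide everything recorded under far-red by g, unless your calibration showed no effect.

6. Remove a constant photosystem I signal from every reading, because leaving it in also lowers NPQ. Measure it for your detection band, or try a range around 30% of Fo.

7. Compute NPQclosed = Fm/Fm′ − 1 and NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Dropping that last factor makes the open value at least five times too small in healthy leaves.

8. Quenching can relax while centres reopen, so verify the result with the nearly simultaneous pairs. Fit Fm/F′ − 1 against NPQclosed for the light steps, then for recovery. Centres must be almost fully and equally open, which rules out readings under actinic light. Fit each leaf alone, as photoinhibition and state transitions can move the intercept.

Expect an intercept near Fm/Fo − 1 and a slope near your direct NPQopen/NPQclosed. If they disagree, revisit the calibration and reopening before comparing genotypes.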